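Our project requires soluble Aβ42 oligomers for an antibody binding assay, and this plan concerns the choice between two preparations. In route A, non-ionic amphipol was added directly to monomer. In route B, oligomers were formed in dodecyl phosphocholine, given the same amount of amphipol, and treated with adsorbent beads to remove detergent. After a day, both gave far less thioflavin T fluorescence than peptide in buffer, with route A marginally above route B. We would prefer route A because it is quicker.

In route A, the polymer meets monomeric peptide. Under that condition Aβ42 can form abundant fibrils that barely light up, perhaps because attached polymer excludes the dye. Trapping preformed oligomers, as in route B, is expected to leave the sample free of fibrils. Fluorescence hardly separates these outcomes, however many wells we run, so the choice will rest on electron microscopy.

First, once the buffer control has formed fibrils, we will sample it and both preparations at the same age. Each will be diluted to about 15 μM, left for one minute on a glow-discharged carbon grid, and negatively stained with 0.75% uranyl formate. We will assess fibril abundance over several fields and note any particles lining the fibrils.

Second, we will prepare an amphipol-only grid. Spheres of about 5 nm will not count as proof of oligomers, since empty polymer looks similar. Any images taken before detergent removal will be treated cautiously, because staining dilutes the detergent and may distort the oligomers.

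Third, we will reject any route with abundant fibrils and attribute its weak signal to under-reporting. A route without fibrils will advance to size exclusion chromatography and limited proteolysis to establish which soluble species it contains.

Fourth, for a dye-free estimate, we will pellet aggregates and compute the sedimented fraction as 1 − (supernatant concentration / total concentration). We will also add amphipol to mature fibrils. A prompt drop beyond that caused by dilution would suggest interference, while no change would leave coating during growth possible. These two checks are exploratory.

Our expectations rest on qualitative evidence for one peptide and one polymer at pH 9. We will therefore not assume that coating is the mechanism, or that fibril mass and growth rate match the control. Pending independent confirmation, both routes will be described only as giving reduced fluorescence.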